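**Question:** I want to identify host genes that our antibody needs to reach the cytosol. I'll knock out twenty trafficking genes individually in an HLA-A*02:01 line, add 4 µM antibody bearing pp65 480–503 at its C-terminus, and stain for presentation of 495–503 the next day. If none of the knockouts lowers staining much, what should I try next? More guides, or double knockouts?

**Best answer:** First consider whether the readout belongs wholly to the compartment you care about. When a neighbouring pool gives an indistinguishable signal, it gets added to yours and dilutes any real change. In confocal measurements of receptor movement, for instance, the focus takes in cytoplasm as well as membrane, so internal molecules inflate the supposed surface population.

Your extra pool is on the outside. An epitope with a finished C-terminus can load surface MHC-I despite its upstream flank and attached antibody. That bypasses the trafficking you are disrupting. Even losing TAP, which transports cytosolic peptides for loading, reduces such staining only slightly, so you could dismiss a gene that is essential for delivery.

I'd change the fusion before touching the guides. Use about 480–516, so that presentation requires removal of a native tail inside the cell. Aim for 13–16 added residues. Fewer than seven block the shortcut but also lose real presentation, probably through poor proteasomal cleavage.

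Check for signal after 18 hours at 37 °C and none after three hours at 4 °C. Then run your panel once TAP knockout substantially lowers staining with the extended fusion.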